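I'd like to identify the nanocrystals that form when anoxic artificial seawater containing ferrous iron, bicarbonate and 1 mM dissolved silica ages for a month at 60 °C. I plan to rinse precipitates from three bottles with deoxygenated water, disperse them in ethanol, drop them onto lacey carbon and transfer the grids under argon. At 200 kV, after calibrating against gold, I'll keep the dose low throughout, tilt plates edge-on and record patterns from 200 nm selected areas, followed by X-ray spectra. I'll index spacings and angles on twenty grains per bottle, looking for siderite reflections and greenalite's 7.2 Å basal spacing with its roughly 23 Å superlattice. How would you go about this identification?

The main question is whether the grains reaching the microscope are still those that grew in the bottles. Ferrous silicates oxidize readily, which can alter the sheet mismatch responsible for greenalite's superlattice. Deoxygenated rinsing and argon transfer cover the main exposures. Ethanol can carry dissolved oxygen, but brief contact at room temperature is unlikely to rebuild the interior of plates aged for a month at 60 °C.

The water rinse could dissolve a little siderite, although dissolution is slow on that timescale, and rinsing removes sea salts that would otherwise crystallize on the grid. Ethanol and vacuum can change the spacing of swelling clays, but greenalite has no hydrated interlayer. A collapsed smectite would sit at roughly 10 Å and would not imitate 7.2 Å. The lacey support contributes carbon to the X-ray spectra, which matters little because siderite is being identified by diffraction.

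The beam can amorphize hydrous silicates and decompose carbonates. Keeping the dose low and recording patterns before spectra protects the structural evidence. A 200 nm selected area may include neighboring grains, but indexing angles as well as spacings should expose composite patterns. The basal spacing alone would also fit other serpentine-type minerals, including magnesium-bearing ones from seawater, and the spectra and superlattice address that ambiguity. Because the modulation lies within the sheets, only some edge-on orientations will show it, so its absence from an individual grain would carry little weight.

No identified risk is strong enough to justify a change, and the identification should go ahead as planned. Agreement among spacings, angles and composition would identify either mineral with high confidence.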